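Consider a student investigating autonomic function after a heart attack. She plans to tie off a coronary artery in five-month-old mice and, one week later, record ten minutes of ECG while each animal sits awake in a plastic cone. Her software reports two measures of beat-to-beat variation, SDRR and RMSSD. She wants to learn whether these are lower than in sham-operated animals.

Most researchers would reach for C57BL/6 mice. Under restraint, however, their heartbeat is already so regular that infarction scarcely lowers either measure. The student should choose her strain for its baseline variability in the cone. C57BL/6 × 129/Sv F1 hybrids begin about three to four times higher and can fall by roughly 60–80%. Because results are inconsistent across laboratories, she should first record healthy mice of both backgrounds to confirm the gap, and plan for a smaller fall. She should also allow for about half of the infarcted hybrids dying.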